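A microbiologist naturally assumes that ethanol dissolves all the stain out of a bacterial film. Yet treated films can hold back more than controls, so a real increase disappears until a second extraction, with acetic acid, releases the rest.

A worm biologist likewise trusts a gentle spin to remove only debris. It also removes membranes and their attached proteins, so a protein that has relocated can seem depleted. Both workers measure a liquid while their target sits in the solids.

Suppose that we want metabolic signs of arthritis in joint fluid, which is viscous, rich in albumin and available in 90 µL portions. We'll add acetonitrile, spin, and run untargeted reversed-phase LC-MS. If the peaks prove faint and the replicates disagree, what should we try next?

Again we'd be discarding a solid, and anything that grips it will be undercounted. Precipitated albumin could be our stained film, and hydrophobic metabolites the stubborn dye. We might wrongly decide that the fluid has little to tell us.

Our acid, though, should go in before the separation. In serum and plasma, 1% formic acid ahead of acetonitrile lifts signal in both polarities and improves precision mainly in positive mode, probably by loosening protein binding. Smaller doses fall short, and acidifying the extract fails. For joint fluid this is only a suspicion, so test it. Give five pooled portions 10 µL of 10% acid each, and five others water, before 400 µL of acetonitrile. Adopt the acid if peaks rise, variation falls and key analytes survive.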